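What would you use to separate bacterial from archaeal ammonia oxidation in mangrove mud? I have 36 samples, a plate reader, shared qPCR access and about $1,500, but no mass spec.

I'd use octyne inhibition in slurries, read colorimetrically and backed by amoA qPCR.

1. Shake 5 g of fresh surface mud in 50 mL of artificial seawater at site salinity, in 250 mL sealed bottles. Aerate overnight first, since sulfide inhibits nitrification, then add 0.5 mM ammonium.
2. Run control, octyne (about 4 µM dissolved) and acetylene (1% of headspace) bottles. Pilot several octyne doses on three contrasting samples, because bacteria can stay active in sediment, possibly through octyne sorption. Run these for two weeks, airing and redosing. Rising bacterial amoA and nitrate under octyne indicate incomplete inhibition.
3. For the main run, sample four times over 48 hours in the dark. Measure nitrite plus nitrate by the vanadium chloride Griess method, using salinity-matched standards.
4. Subtract the acetylene rate from both others. If inhibition held in the pilot, the octyne-sensitive part estimates bacterial activity, and the remainder is provisionally archaeal. Otherwise, report the remainder as octyne-resistant, an upper bound on archaeal activity.
5. Quantify archaeal and bacterial amoA, checking dilutions for humic inhibition. Add comammox if the resistant rate looks too large for the archaeal count.

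Allow roughly $400 for extraction, $500 for qPCR and $400 for chemicals and septa, assuming you can borrow bottles.

If gas dosing is impractical, allylthiourea at around 100 µM is easier, though it can partly inhibit archaea. If your samples are already frozen, use qPCR alone and report abundance. Include a nitrate-spiked acetylene bottle in the pilot, since nitrate loss there warns that denitrification is masking production.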